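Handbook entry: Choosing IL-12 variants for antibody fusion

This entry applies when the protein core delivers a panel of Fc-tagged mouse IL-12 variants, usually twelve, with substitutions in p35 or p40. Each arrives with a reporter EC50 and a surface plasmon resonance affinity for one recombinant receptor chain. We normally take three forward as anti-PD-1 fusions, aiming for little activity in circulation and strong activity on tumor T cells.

1. **Measure binding to whole cells first.** A variant with poor potency and poor single-chain affinity may still attach through the other chain, leaving an antibody little to restore. Titrate unfused variants and wild type from 10 pM to 1 µM on IL-12Rβ1/IL-12Rβ2 cells. Detect Fc by flow, subtract receptor-negative background, and confirm on activated T cells.
2. **Keep poor binders that signal at high doses.** An antibody can replace lost attachment. Look first among p40 variants, since p40 probably handles capture.
3. **Measure rescue.** Calculate EC50(irrelevant-antibody fusion) / EC50(targeted fusion). The selection rule rests on few designs, and fold attenuation cannot predict this ratio.
4. **Verify antigen dependence.** Rescue should vanish without PD-1 and fade with free blocking antibody.
5. **Check that action is on the bound cell.** Mix dyed PD-1-positive and undyed knockout activated T cells equally. At 30 minutes, only positive cells should show phospho-STAT4 above the control fusion.
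6. **Count PD-1 and receptors with calibration beads.** Reporters can mislead if their ratio differs from that of tumor T cells.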